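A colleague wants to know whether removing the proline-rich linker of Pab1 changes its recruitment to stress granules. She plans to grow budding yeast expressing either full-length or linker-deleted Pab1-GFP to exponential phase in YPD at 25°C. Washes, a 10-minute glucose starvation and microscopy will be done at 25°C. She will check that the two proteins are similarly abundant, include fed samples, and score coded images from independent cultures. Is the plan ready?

Most people would simply compare the starvation-induced foci in the two strains, and that is the right approach here.

The comparison becomes troublesome when cells grown like hers spend an hour at 37°C first, typically to disable a temperature-sensitive protein. That hour inhibits Pab1-GFP granules even in wild type, so scarce foci cannot be assigned straight to the mutation. Such a design calls for checking heated wild type and, if its response remains weak, shortening the shift or depleting the protein without heat.

Her cells never leave 25°C. The linker is missing from the outset, and nothing has to be switched off before starvation. A heating time course or a repressible promoter would therefore add nothing. Her fed samples supply the baseline, the full-length strain shows whether starvation worked, and the abundance check guards against mistaking a dimmer protein for poorer recruitment.

She should proceed as written and attribute a reproducible difference in foci to removal of the linker.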